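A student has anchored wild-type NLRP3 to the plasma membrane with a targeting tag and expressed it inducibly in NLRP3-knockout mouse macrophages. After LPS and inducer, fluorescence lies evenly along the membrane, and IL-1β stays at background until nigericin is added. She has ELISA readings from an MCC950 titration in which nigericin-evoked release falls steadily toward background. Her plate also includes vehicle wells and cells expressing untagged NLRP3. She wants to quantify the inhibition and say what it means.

The IL-1β in each well reflects how much NLRP3 opened, recruited ASC and activated caspase-1. MCC950 stabilizes the closed NACHT domain, so release should fall with dose as long as the protein can rest in that state.

That premise can fail when a tag forces NLRP3 into clusters that signal by themselves, probably because clustering loosens the closed conformation. Here the protein is evenly distributed and silent until nigericin arrives. The tag has changed its location without switching it on, so MCC950 sensitivity is expected and the ordinary analysis applies.

1. Convert absorbances to concentrations with the ELISA standard curve, correcting for dilution and using only readings within its range.

2. Confirm that the nigericin-stimulated vehicle wells lie well above those given only LPS and inducer, and that solvent content matches across doses.

3. Account for expression. Different lines can release different absolute amounts, so calculate 100 × treated/vehicle using each construct's own stimulated vehicle wells. Percent inhibition is 100 minus this value.

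4. Check that untagged NLRP3 is inhibited too, which confirms that the drug and stimulation behaved normally.

5. Plot the remaining response against log concentration. If the doses cover both plateaus, fit response = bottom + (top − bottom)/(1 + (dose/IC50)^h), where h describes the steepness. Otherwise, report inhibition at each tested dose.

6. Repeat on independent days, and report the variation between experiments before claiming any potency difference between the lines.

She can take the falling curve at face value. Her anchored NLRP3 needs a trigger, and MCC950 inhibits it as expected for a drug that holds NACHT closed. There is no resistance to explain, so this conclusion calls for no additional inhibitors or mutants.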